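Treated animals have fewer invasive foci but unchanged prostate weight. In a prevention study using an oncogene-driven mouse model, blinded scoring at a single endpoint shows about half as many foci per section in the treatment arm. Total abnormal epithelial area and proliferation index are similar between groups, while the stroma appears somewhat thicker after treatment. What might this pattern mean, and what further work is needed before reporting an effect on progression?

Treatment may be restraining invasion without slowing growth, which would fit the unchanged weight, abnormal area and proliferation. The thicker stroma could be preserved smooth muscle containing the glands. However, it could also be reactive fibrosis that hides small foci, a bias that blinding won't remove.

Start by recounting on step sections stained for pan-cytokeratin, keratin 5 or p63, laminin and smooth muscle actin, adding calponin and trichrome to distinguish muscle from fibrosis. If the driver is MYC, pre-invasive glands often lose their muscle, which could inflate control counts, so tally infiltrating foci that lack basal cells separately. Measure focus size and total invasive area, since merged foci lower counts. Analyse per animal, normalise to area examined and get a pathologist's review.

If the difference holds, report fewer invasive foci at this age. Claiming delayed progression needs another cohort with a later endpoint, ideally including treated nontransgenic mice to reveal direct stromal effects.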